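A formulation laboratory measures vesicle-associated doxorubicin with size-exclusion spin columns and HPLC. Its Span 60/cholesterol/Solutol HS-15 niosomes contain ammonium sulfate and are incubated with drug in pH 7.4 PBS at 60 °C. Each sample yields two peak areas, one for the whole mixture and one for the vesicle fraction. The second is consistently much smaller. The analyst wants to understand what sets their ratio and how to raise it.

Doxorubicin reaches the vesicle interior mainly in its uncharged form, and it stays because an acidic core protonates it. Trapped ammonium sulfate supplies that acidity as ammonia escapes. The peak ratio therefore depends on both entry and the survival of the gradient.

For entry, the uncharged fraction is approximately 1/(1 + 10^(pKa − pH)). With a pKa near 8.2, this gives 0.14 at pH 7.4 and 0.86 at pH 9. Entrapment does not scale in proportion, so expect roughly a doubling from PBS to alkaline Tris. Buffer identity may also contribute.

Heat helps only if it speeds entry more than it speeds gradient loss. Rigid liposomes benefit, but these niosomes are already permeable at room temperature, and 60 °C apparently runs their gradient down. These two arguments lead to the procedure.

1. Hydrate a 55:35:10 molar blend of Span 60, cholesterol and Solutol with 120 mM ammonium sulfate. Sonicate and extrude while there is no cargo to lose.
2. Transfer into 0.1 M Tris, pH 9.0, shortly before use.
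3. Mix nine parts vesicles with one part 1 mg/mL doxorubicin in saline, initially at about 1:10 drug to membrane mass.
4. Hold in darkness at room temperature. Because gradients decay, separate aliquots promptly at 15, 30 and 60 minutes to locate the maximum.
5. Dissolve the vesicle fraction and whole mixture, and quantify both against standards. Percent entrapment is 100 × vesicle-associated amount/total amount, corrected for dilution and vesicle recovery.
6. Clear free drug from the remaining batch.

The vesicle peak also includes considerable gradient-independent uptake, which a preparation with Tris inside and outside will estimate. Process drug without vesicles, spin some to reveal precipitate, and compare initial and final totals for alkaline degradation. Experimental support for this reasoning is sparse, so verify it by varying temperature and buffer separately.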